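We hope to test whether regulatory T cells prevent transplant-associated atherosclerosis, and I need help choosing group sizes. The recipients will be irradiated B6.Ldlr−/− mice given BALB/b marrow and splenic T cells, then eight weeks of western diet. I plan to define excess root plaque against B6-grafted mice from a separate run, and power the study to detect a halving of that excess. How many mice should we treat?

BALB/b grafts can produce less plaque than separately run B6 grafts, even though BALB/b T cells make plaques larger. Your proposed excess could therefore be zero or negative while there is real harm to treat.

Get a local estimate first, as laboratories do not all see the same thing. Transplant one cohort with marrow from each donor, with and without its T cells, and measure plaque, chimerism and lipoproteins. Let D be mean plaque with BALB/b marrow plus T cells minus mean plaque with BALB/b marrow alone. Treat D as alloreactive harm only if it is positive and exceeds the corresponding B6 difference.

For 80% power at a two-sided 5% level, you need about 16s²/(D/2)² mice per arm, where s is the standard deviation of plaque area. Keep a BALB/b marrow-only arm in the therapy study to define full rescue. Follow total and VLDL cholesterol too, because BALB/b T cells raise both and any benefit might act through lipids.

Fix the group size only once your pilot shows a mismatch-dependent increase to halve.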